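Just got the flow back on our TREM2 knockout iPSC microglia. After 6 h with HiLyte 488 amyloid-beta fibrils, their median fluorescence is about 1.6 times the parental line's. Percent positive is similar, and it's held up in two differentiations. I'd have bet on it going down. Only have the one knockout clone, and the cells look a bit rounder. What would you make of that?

I wouldn't call it increased uptake yet. TREM2 loss usually reduces amyloid uptake or changes it little, and fluorescence at 6 h reflects binding, uptake and degradation together. Percent positive may simply have saturated. I'd consider these explanations, in this order:

- It could be a clone effect, which two differentiations can't exclude. Rounder cells might differ in maturity or health, so compare viability, CD11b, CD45 and P2RY12, confirm loss of TREM2 protein, and check the karyotype.
- Each cell may be getting more fibrils, because TREM2 knockouts often survive less well. Count cells on the assay day and match the dose per live cell.
- The cells may be larger, more autofluorescent or carrying more surface fibrils. Compare scatter in your existing files, subtract each line's unfed background, and quench surface fluorescence with 0.2% trypan blue just before acquisition.
- Degradation may be slower, which would fit the lysosomal changes reported with TREM2 loss. A pulse and chase will help separate this from faster uptake.

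For the next run, feed both lines the same fibril preparation at your usual dose and read triplicates at 30 min, 2 h and 6 h, with and without quenching. Include 10 µM cytochalasin D, added 30 min beforehand, to estimate binding. In parallel, pulse for 1 h, wash, and chase for 0, 4 and 24 h, normalising each line to its starting signal.

A higher quenched signal early on suggests faster uptake, while a similar start with slower decay suggests impaired clearance. The dye can outlast the peptide, so confirm the latter by amyloid-beta ELISA on lysates. If quenching removes the difference, it was surface binding.

Before attributing any of this to TREM2, you'll need two more independent clones or a rescue. I'd start now, given the differentiation time. If cloning is impractical, a high-efficiency knockout pool alongside mock-edited cells is a useful substitute.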